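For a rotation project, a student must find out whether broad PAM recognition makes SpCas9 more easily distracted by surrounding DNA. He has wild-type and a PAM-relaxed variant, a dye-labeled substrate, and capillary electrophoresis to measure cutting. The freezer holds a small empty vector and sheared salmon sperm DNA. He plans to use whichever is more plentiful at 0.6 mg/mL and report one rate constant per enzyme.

Equal masses of different DNAs can inhibit Cas9 very unequally, and the difference may lie mainly in how much target gets cut.

**1. What should he expect from each stock?**

Vector should slow wild-type a few times over and the variant by tens to hundreds of times. Salmon DNA may slow wild-type only slightly more yet cap cleavage near a fifth, while the variant shows none. These sizes rest on few DNA sources, and the cause is unknown.

**2. How should he choose conditions?**

After measuring active enzyme by an equimolar cleavage endpoint, he should titrate both stocks independently at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. He adds enzyme to premixed DNAs, samples from seconds to two hours, and lowers the dose until both enzymes give product.

**3. What should he report and verify?**

He should report free amplitudes and rates from fitting total fraction cleaved to one or two terms of A(1 − exp(−kt)). Endpoint scaling would conceal the lost yield, and flat traces are detection limits. Another guide tests generality, and an inactive-Cas9 gel shift tests sequestration.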